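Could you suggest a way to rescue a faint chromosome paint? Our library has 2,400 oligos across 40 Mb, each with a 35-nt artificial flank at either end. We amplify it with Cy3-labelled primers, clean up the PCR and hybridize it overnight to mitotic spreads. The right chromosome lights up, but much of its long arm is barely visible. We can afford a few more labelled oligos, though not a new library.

Buy four secondary oligos with Cy3 on both ends: your two flank sequences and their reverse complements, omitting the 2 nt beside the genomic segment. Both PCR strands hybridize, so the obvious two secondaries would reach only half your flanks. Although the four can pair with one another, expect a brighter paint without preparing single strands. Add about 1 µL of a 10 µM premix per 18–20 µL hybridization, and denature it with the probe. Validation is still limited, so check that long arm with zero, two and four secondaries at matched exposure.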